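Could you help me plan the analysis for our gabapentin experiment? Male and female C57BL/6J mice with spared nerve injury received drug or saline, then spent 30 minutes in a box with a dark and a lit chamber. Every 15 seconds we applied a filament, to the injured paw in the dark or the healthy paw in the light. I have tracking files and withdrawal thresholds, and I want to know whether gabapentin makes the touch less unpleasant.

In place escape/avoidance data, a drug can only reduce avoidance that controls actually develop. Males may learn it while females on the same protocol do not, even though total time in light looks alike. Averaging in a sex with no effect would halve your estimate.

1. Plot each mouse's percent time in light in six five-minute bins, and calculate its shift as last bin minus first.
2. Fit a repeated-measures mixed model with treatment, sex, bin and their interactions. A nonsignificant sex-by-bin term does not justify pooling.
3. Most importantly, check saline males and saline females separately. Each should prefer the dark overall but move increasingly into the light. Examine the mean shift, its confidence interval and how many mice rise.
4. Where controls pass, estimate the gabapentin-minus-saline difference in shift with its interval. Pool only if both sexes pass and behave similarly.
5. Where controls fail, show the data and call the drug effect inconclusive.

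Check crossings for sedation and thresholds for sensory relief. Evidence for female failure is thin, so let your own controls decide.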